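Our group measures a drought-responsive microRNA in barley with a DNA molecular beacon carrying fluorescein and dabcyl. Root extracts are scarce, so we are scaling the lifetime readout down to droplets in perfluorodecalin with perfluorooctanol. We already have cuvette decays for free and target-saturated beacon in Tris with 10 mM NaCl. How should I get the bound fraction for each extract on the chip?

Change the buffer before spending any extract. A beacon is a labelled hairpin, and in this oil mixture its decay can be altered at low salt, apparently through the droplet interface. Your existing standards would then give the wrong bound fraction. A salt series in cuvettes cannot rule this out, because the effect can be entirely absent there.

Bring beacon, standards and extracts to 150 mM NaCl, 25 mM Tris at pH 7.5 and 0.2 mM MgCl2. An extract supplied in water would dilute the salt on mixing.

Using synthetic target, remeasure free and saturated beacon on and off the chip, comparing each lifetime and amplitude. Read several channel positions too. The evidence for 150 mM comes from a single DNA hairpin, so your RNA-bound probe needs this check. If the formats differ, step the salt up in both. Should they never converge, try a better-passivating surfactant and repeat.

Finally, normalise each standard's amplitudes to one and fit extracts to (1−α)F_free + αF_bound, convolved with the instrument response. The bound fraction is α.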